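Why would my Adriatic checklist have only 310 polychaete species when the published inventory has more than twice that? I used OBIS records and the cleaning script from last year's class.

My best bet is that OBIS holds only part of the Adriatic fauna, since published inventories draw on a century or more of papers and collections, many never digitised. The script could also be losing species, so first count distinct accepted species in the raw download, then after each cleaning step.

If the raw count is already near 310, the gap is in coverage or your query. Check that your polygon includes lagoons and the island coasts, and that no date or record limit was set. Look up a few missing species directly in OBIS too, because a search on Polychaeta can miss groups classified differently.

If the count falls sharply, inspect that step. Class scripts may discard records with no depth or date, points just on land, or depths slightly below the gridded seabed, which is where good polychaete samples often fall. In shelf seas that last filter can remove about half the records with a depth, though this varies, so check your own count. A checklist needs only a reliable name and locality, so turn off those depth and date filters and allow a coastal buffer of about 1 km. Also remove any minimum record count, and resolve synonyms rather than dropping them.

Match both lists to accepted WoRMS AphiaIDs before comparing, as older names can inflate the gap. If you need a complete checklist, start from the published inventory and add OBIS, GBIF and newer papers, noting the source for each species.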